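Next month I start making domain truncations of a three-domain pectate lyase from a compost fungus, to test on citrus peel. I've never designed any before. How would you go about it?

I'd make a small set with cuts in the linkers, and express it alongside the full-length protein. If the catalytic domain is in the middle, remove each neighbour separately and then both. If it is at one end, remove the far domain and then both, adding a middle-domain deletion if you need to separate their roles.

To find the boundaries, run SignalP, InterPro and dbCAN, then compare an AlphaFold model with an alignment of homologues. Linkers tend to be poorly conserved, low in model confidence and rich in serine, threonine or proline. Check the predicted aligned error plot too, because domains that pack together may not survive separation. Leave about five residues beyond the folded region, as a tight cut may cost stability. Keep disulfide partners together, and preserve any caps on the catalytic beta-helix.

Order two versions of the core with different endpoints, since an extra gene costs less than a lost month. If the adjoining linker is long and rich in serine and threonine, keep it in one and remove it from the other. A leftover glycosylated linker can hamper an enzyme on biomass even when stability and soluble activity are normal, exaggerating the deleted domain's importance. Other linkers are neutral or helpful, so check both versions on peel.

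Pichia is a sensible host for a secreted fungal enzyme. Use the same vector, secretion signal and His tag position throughout, and screen six to eight clones each. E. coli is quicker if there are few disulfides and little glycosylation, while Aspergillus is a good fallback for poor secretion. Purify everything identically, check for clipping on a gel, and calculate each construct's own extinction coefficient so you can load equal moles.

Before trying peel, measure activity on 0.2% polygalacturonate at 235 nm, starting around pH 8.5 with 0.5 to 1 mM calcium chloride. Also test citrus pectin, and check survival over your planned incubation. A stable truncation that works normally on soluble pectin but poorly on peel is good evidence for a targeting role, provided the deficit persists without the leftover linker.

Use one batch of milled, ethanol-washed peel at about 1% solids, with no-enzyme blanks, because its sugars and UV-absorbing compounds interfere. Citrus pectin is heavily methylated and pectate lyases generally prefer it unesterified, so if even full-length is weak, pretreat with pectin methylesterase or mild alkali.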